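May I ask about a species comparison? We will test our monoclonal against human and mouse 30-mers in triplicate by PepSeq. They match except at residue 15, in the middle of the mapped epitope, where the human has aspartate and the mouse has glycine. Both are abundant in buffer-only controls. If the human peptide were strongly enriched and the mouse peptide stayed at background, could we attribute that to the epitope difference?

The mouse peptide can't simply be missing from the pool, since it is plentiful in your controls.

Comparing related probes can go wrong when they also differ in ways unrelated to recognition, because the count responds to the whole molecule. In PepSeq, introducing a lone cysteine tends to lower enrichment even from a distant position, for reasons still unconfirmed. Other flanking differences can send scores well up or down.

Either effect needs the corresponding sequence change, and your pair has neither. The flanks and the epitope's offset are identical, and replacing aspartate with glycine introduces no cysteine. The only difference lies within the site that the antibody recognises. Compare the triplicate Z scores as usual, and report that the mouse substitution abolishes detectable capture of this peptide.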